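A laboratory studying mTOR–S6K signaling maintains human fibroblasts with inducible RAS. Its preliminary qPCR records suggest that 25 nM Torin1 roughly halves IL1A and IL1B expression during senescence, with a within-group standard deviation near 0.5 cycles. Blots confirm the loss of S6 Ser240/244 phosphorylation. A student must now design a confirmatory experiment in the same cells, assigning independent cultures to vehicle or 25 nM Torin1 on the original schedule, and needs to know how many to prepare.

A hasty calculation might shrink the expected reduction to 20% and demand about 48 cultures per group, nearly seven times what is needed. That caution belongs to experiments that project the effect of an S6K inhibitor from knockdown or mTOR inhibition. LY2584702, for example, suppresses phospho-S6 but has little effect on IL1A and IL1B in this model. Here the compound being tested is Torin1, and the estimate comes from Torin1 acting on the same transcripts under the same conditions. The preliminary records are the proper basis for the design.

The standard procedure has three steps.

1. Express the fractional reduction r in cycles as δ = −log2(1 − r). For r = 0.5, δ is 1.
2. Calculate 19(σ/δ)² + 2 cultures per group, where σ is the within-group standard deviation. This provides 80% power at two-sided α = 0.025 for each transcript.
3. Round the answer, 6.75, up to seven, and add a margin if the preliminary estimates are imprecise.

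The student then compares ΔCt between groups and reports each difference with its confidence interval.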